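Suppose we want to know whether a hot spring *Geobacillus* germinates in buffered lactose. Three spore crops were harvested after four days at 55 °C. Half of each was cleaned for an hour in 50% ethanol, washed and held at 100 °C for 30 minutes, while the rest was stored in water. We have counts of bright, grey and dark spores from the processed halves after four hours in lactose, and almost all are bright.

Each spore either germinates or does not, so among n spores we estimate p = (dark + grey)/n, with standard error √[p(1−p)/n].

A spore darkens only if it can respond to the sugar and its preparation has left it ready. As bookkeeping, write p ≈ c × r, where c is the capable fraction and r is the share of those left ready.

Water washing alone leaves r near zero. Either ethanol or heat raises it. One might expect both to raise it further, but ethanol followed by heat returns it to near zero, for reasons still unproven. A small p then says almost nothing about c, and counting more spores cannot help.

We must therefore vary r. Split each reserved half four ways: no treatment, ethanol with four washes, heat with ice cooling, and ethanol then heat. Incubate at 55 °C in buffer, lactose and 100 mM glucose, scoring 100–150 spores at zero and four hours.

Judge lactose from the single treatments, and use only one thereafter. The combined portion checks whether this behaviour, known from few strains, holds here.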